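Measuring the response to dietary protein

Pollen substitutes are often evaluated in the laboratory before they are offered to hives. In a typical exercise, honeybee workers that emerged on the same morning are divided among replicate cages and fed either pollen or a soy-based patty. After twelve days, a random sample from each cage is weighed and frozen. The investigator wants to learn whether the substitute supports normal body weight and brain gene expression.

Each measurement arises from both a bee's diet and her own pace of maturation. Within eight days, workers in dark cages diverge into nurse-like bees and lighter, forager-like bees, with the latter ranging from none to over half of a cage. State can be associated with about ten times as many brain genes as gut colonization, so simple diet averages may reflect chance cage composition.

Establish state before allocating brains to sequencing. Soak each unwashed, gutted abdomen in hexane for ten minutes, concentrate to about 100 µL, and run gas chromatography–mass spectrometry. Express hydrocarbons as proportions of their total. Apply Ward clustering to Euclidean distances, including known hive nurses and foragers to identify the groups. Lighter bodies and guts and shrunken hypopharyngeal glands support a forager-like label.

Next, test state against diet in a binomial mixed model, nesting cage within colony. If diet leaves state unchanged, sequence matching mixtures and include state when modeling weight and expression. If diet shifts state, matching would erase part of its effect, so choose randomly and present adjusted and unadjusted estimates.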